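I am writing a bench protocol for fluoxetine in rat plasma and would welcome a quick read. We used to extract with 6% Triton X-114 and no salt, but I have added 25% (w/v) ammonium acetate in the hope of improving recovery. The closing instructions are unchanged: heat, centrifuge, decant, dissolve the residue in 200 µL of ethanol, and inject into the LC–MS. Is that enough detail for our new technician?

Your salt addition may require an extra step. At that concentration, the detergent can form a middle band with an aqueous pool underneath. Decanting leaves the pool behind, so ethanol would blend it into the extract, adding salt and diluting the fluoxetine.

Replace the ending with this: "Count the layers and find the viscous one. Decant the liquid above it. If there is liquid below it, withdraw that slowly from the tube bottom with a microsyringe. Measure the remaining phase, then add ethanol."

Layering may differ in rat plasma, so run a pilot tube together.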